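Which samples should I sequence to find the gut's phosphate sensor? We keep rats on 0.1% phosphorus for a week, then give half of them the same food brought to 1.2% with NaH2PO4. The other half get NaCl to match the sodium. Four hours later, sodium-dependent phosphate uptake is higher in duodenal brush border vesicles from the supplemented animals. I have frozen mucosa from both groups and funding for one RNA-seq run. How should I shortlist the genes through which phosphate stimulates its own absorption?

Your supplement is entirely dihydrogen phosphate, which is an acid salt. You added 355 mmol per kilogram, and about 80% releases a proton at blood pH. That is roughly 280 mmol of acid per kilogram that your NaCl group never received, so your shortlist could contain acid-responsive genes. Before sequencing, establish that phosphate causes the rise.

1. Make a high-phosphate diet from two salts. The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), with pKa near 7. For pH 7.2 and 1.2% phosphorus on your base, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram.

2. Slurry each finished food identically in water, including the base, and adjust until the base and blend have the same pH.

3. Balance sodium and potassium or add controls, since the blend supplies nearly 2% potassium. Measure urine pH and blood bicarbonate, because equal food pH can conceal unequal acid loads.

4. Keep feeding hours and the delay before sampling identical. Scheduling can reverse the response to acidic food, and fasting can erase plasma differences while transport differences remain.

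5. Weigh what is eaten on the switch day and calculate phosphorus intake. Rats may eat much more of the low-phosphate food.

6. Verify that high phosphate lowers renal uptake and raises urinary phosphate. Assay intestinal transport directly, as transporter abundance may not follow it.

Run the base, your original diet and the blend together, with cations controlled. If both supplements raise uptake, your search is justified. If only the original does, you are studying the formulation. For now, call it an effect of the NaH2PO4 diet.

Do run this check yourself. The rise has not held up with pH-matched food, but the evidence is thin, labs disagree, and acidity remains an unproven explanation. Your vesicles also cannot report on absorption between cells.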